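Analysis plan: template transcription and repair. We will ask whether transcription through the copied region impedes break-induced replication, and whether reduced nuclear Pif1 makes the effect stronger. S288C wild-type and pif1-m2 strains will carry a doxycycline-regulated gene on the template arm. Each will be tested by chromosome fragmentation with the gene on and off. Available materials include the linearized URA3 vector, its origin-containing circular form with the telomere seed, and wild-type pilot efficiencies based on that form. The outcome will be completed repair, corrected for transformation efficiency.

Choice of control. All four combinations of genotype and transcription state will be normalized to pRS416, a centromeric URA3 plasmid without a telomere seed. The circular form of our vector is unsuitable because such a circle can give no transformants in pif1-m2, even with no repair required. A zero count would make the mutant's efficiency incalculable, and a depressed count would raise it artificially. In contrast, pRS416 transforms both genotypes.

Procedure and calculations.

1. We will prepare competent cells from independent cultures of each genotype in each transcription state.
2. Parallel aliquots of every preparation will receive 100 ng of linearized vector or 100 ng of pRS416.
3. Both aliquots will be plated without uracil under the same doxycycline condition, and counts will be corrected for the fraction plated.
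4. Efficiency will equal vector transformants divided by pRS416 transformants from that preparation.
5. Within each genotype, the transcription effect will equal efficiency with the gene on divided by efficiency with it off.
6. We will compare this effect between genotypes, using independent cultures as replicates.

Treatment of pilot data. The pilot efficiencies will be neither pooled with the new values nor used as their baseline. Wild type gives different efficiencies with the two controls, probably because pRS416 is the better transformer. A mutant normalized to pRS416 could thus look impaired, or more impaired than it is, beside a wild type normalized to the old circle.

Interpretation. The linearized vector gives measurable repair in pif1-m2, but it also carries the seed. Whether this reduces its yield in the mutant is not established, and a seed-free control would not remove such an effect. We will therefore describe genotype differences as differences in efficiency in this assay.

The schedule will include a complete new wild-type series on pRS416, in both transcription states, beginning with the first mutant transformation.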